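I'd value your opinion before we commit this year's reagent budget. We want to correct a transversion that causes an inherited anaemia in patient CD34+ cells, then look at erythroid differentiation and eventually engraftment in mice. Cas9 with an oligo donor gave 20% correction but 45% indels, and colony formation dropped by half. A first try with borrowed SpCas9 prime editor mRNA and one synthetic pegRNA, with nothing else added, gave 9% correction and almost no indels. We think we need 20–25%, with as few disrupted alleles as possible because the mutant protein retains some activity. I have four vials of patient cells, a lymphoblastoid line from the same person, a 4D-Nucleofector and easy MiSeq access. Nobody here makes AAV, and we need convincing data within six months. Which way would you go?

I'd commit to prime editing. An unoptimised 9% makes 20–25% realistic, and it preserves the partly active alleles that Cas9 destroys.

1. In months one and two, screen 15–20 epegRNAs with PEmax in the lymphoblastoid line, varying the primer binding site (9–14 nt) and template length. Include silent changes that destroy the PAM or evade mismatch repair, avoiding splice signals. Then test nicking guides, favouring PE3b, which keeps indels low by nicking mainly after editing. Search the edited sequence for PE3b guides with NAG as well as NGG PAMs before settling for ordinary PE3, since SpCas9's weak recognition of NAG can suffice for this nick. Some may be inactive, so keep only those that beat the pegRNA alone.

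2. Meanwhile, optimise delivery in healthy donor CD34+ cells by installing a silent edit. After 24 hours of prestimulation, try P3 solution with DS-130 or EO-100, using 1–2 µg mRNA, 150–200 pmol synthetic pegRNA and 50–100 pmol nicking guide per 20 µL.

3. In month three, compare your best three designs using one patient vial, since rankings can shift between cell types.

4. Use two vials for replicate editing, colony assays and erythroid differentiation, reserving the last for mice. Engraftment takes 16 weeks, so expect those data after your deadline.

Spend mainly on good N1-methylpseudouridine PEmax mRNA and purified, end-modified guides. If correction stalls below 15%, add MLH1dn mRNA or try PE7 with La-accessible pegRNAs, rechecking colony formation. Cas9 with an oligo and end-joining inhibition is the last resort because it risks large deletions that short amplicons miss.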